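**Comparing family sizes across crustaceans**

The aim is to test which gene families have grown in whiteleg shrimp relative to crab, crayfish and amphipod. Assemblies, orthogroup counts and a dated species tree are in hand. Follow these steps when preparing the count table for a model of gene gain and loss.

Identify what surrounds near-identical copies before counting them. In whiteleg shrimp, a repeated integrated virus carries convincingly host-like genes that appear to inflate two families.

1. Align the copies' contigs, because the repeated unit can extend hundreds of kilobases.
2. Run protein and profile searches throughout that unit. Several viral genes, such as polymerase, capsid and envelope, mark enclosed copies as virus-borne.
3. Check every species alike, since the extent outside this shrimp isn't established.
4. Tabulate viral and unplaceable copies separately, as neither demonstrates host duplication. Fit the model to the host counts.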